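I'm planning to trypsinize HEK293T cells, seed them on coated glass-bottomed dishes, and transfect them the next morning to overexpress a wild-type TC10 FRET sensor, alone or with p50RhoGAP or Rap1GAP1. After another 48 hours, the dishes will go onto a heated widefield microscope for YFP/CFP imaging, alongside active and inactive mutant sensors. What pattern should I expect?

Trypsin in a signalling experiment makes me check the timing, since a cell's reaction to handling can be mistaken for its usual condition. Cotton seedlings, for example, turn on wound genes in response to the bacteria used to deliver a reporter. With your sensor, trypsinizing just before reading collapses nearly full activity to baseline, which helps reveal GEFs but conceals GAPs.

That requires freshly detached cells, however. Yours meet trypsin before they even contain the sensor, spend three days attached, and are imaged where they grew.

Proceed as planned. Expect sensor alone to read about as high as the active mutant, p50RhoGAP to lower the ratio, and Rap1GAP1, which targets a different GTPase, to leave it high.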